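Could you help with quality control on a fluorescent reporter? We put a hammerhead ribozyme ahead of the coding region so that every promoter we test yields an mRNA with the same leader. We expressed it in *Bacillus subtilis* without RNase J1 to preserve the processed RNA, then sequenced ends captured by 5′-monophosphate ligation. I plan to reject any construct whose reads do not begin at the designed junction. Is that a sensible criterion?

Your hammerhead leaves a 5′-hydroxyl, which this library cannot capture, so you could reject good constructs. In this host, an unknown activity trims two nucleotides from such ends, leaving a ligatable monophosphate. Expect a nearly empty junction and a peak 2 nt downstream, perhaps with others beyond it.

That behavior is established for glmS and EndoA products but only inferred for hammerheads, so check it. Split your RNA, treat half with polynucleotide kinase and ATP, and sequence both halves. Accept constructs in which kinase treatment reveals starts at the designed junction.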